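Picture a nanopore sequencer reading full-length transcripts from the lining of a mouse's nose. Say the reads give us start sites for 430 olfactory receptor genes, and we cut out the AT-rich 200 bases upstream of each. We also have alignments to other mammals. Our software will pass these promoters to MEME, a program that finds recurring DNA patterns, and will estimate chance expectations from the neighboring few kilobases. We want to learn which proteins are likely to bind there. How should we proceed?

With that neighboring DNA as its background, MEME misses the real homeodomain motif in these mouse promoters. Give it genome-wide promoters as background, and homeodomain-like motifs appear. So run both searches. Mask the dominant motif and TATA boxes, search again, and scan directly with binding matrices for known motifs still missing. Now, the broader background might also reward meaningless AT-rich words. Repeat that search on a few shuffles of your promoters that preserve dinucleotide frequencies. Keep an extra motif only if it outscores those shuffles and its sites are more conserved than other promoter bases.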